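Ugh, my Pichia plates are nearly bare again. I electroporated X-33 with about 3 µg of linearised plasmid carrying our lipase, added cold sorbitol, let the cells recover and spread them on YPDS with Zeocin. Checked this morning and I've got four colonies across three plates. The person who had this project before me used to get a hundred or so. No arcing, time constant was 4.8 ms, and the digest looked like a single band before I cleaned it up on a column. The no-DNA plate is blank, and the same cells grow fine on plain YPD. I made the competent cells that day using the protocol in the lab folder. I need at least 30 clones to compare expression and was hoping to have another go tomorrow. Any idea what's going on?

My best bet is poorly competent cells or too short a recovery. Your time constant argues against salt, and growth on YPD only shows that the cells are alive. For tomorrow, I'd tackle these in order:

- Improve the cells. Start a culture tonight and harvest at an OD600 of 1 to 1.5. Treat for 30 minutes at room temperature in 100 mM lithium acetate, 10 mM fresh DTT, 0.6 M sorbitol and 10 mM Tris, pH 7.5. Wash three times in ice-cold 1 M sorbitol and resuspend to about 10 billion cells per mL.
- Allow time for resistance to develop. Give them an hour in sorbitol at 30 °C without shaking, then add an equal volume of YPD and shake for two hours.
- Measure the DNA after cleanup, because columns can lose much of it. Aim for 5 to 10 µg in no more than 10 µL of water per 80 µL of cells.
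- Check that the Zeocin is at 100 µg/mL, since higher doses lose many single-copy clones.

Do three pulses and plate everything. If you have a linearised plasmid that worked before, run it alongside. If only that works, suspect your DNA and check that your enzyme cuts within the AOX1 or other targeting region. If both fail, try someone else's cells and plates.

Keep the current plates, as colonies can take three to five days or longer.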